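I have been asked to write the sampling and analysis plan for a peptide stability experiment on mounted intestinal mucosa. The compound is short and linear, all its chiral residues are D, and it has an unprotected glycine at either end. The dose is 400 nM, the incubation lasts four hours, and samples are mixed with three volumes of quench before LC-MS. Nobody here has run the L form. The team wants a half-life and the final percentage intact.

The natural first move is to take a starting and a final sample and calibrate near the dose, trusting the D-residues to preserve the peptide. That could leave me with one reading below my standards and no decay curve. Glycine has no handedness, so these ends can still be clipped by brush-border peptidases.

First, I need a working half-life. I would normally take the L form's value in comparable tissue and double it, since the gain may be no greater than that. Lacking one, I'll start at 80 minutes.

Next, I'll calculate survival as 2^(−t/half-life), counting from dosing. At 240 minutes that gives about 12%, or 50 nM. Halving and doubling my guess gives roughly 2% to 35%, so even the optimistic case loses most of the dose.

The standards should therefore span bath concentrations of 4 to 500 nM. The quench turns 4 nM into 1 nM, and I must confirm that I can quantify that. If we add an L comparator, it may finish below even this range.

I'll monitor the parent plus products cut at the amino end, the carboxyl end and both ends. D-substitution can change which one dominates, so an L-form fragment profile wouldn't justify dropping any.

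Then I'll run a pilot with samples at 0, 20, 40, 80, 120, 160 and 240 minutes. I'll regress the natural logarithm of concentration on time and take −0.693/slope as the half-life, looking for curvature before extrapolating. Fragments should appear as the parent declines. If they don't, I need to consider adsorption or tissue uptake.

That pilot is my check on a starting guess with a narrow basis, as findings are not consistent across labs. I'll record tissue condition, exposed area and bath volume because they affect the rate, and base the final schedule on our own measurement.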